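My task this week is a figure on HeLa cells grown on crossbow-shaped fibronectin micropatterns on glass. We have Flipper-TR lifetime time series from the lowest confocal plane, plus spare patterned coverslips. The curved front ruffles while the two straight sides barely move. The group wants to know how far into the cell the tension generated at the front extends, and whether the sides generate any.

If I simply measured the height and width of each edge peak, I would credit the sides with tension and underestimate the front's reach. In HeLa on glass, adhered membrane reads roughly 4.7 ns and free membrane roughly 5.0 ns. The outline includes some of each, so every edge gets a 1–2 µm rim without any pushing.

The spare patterns give me a baseline of identical shape. I'll arrest actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, then bin both conditions to at least 10 µm inward, keeping front and sides separate. For each distance d, I'll compute Δτ(d) = τ_untreated(d) − τ_arrested(d).

The answer lies beyond where the arrested profile flattens. A ruffling front can sustain a roughly linear decline over about 10 µm even without advancing, though it may be weak in slow cells like these. I expect little beyond the rim at the sides, but that needs testing. I'll also image 3 µm higher to confirm that the top-bottom difference survives arrest.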